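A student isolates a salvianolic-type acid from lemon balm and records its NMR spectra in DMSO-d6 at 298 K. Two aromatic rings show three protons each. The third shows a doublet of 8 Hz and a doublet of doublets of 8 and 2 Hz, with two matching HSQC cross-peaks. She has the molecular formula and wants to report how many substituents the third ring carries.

**1. Do two visible protons establish four substituents?**

No. They establish that the ring has at least two protons. Individual aromatic and oxymethine resonances of such acids can become too broad to see while everything else looks normal. Here the 2 Hz splitting points to an unseen meta partner. HSQC cannot exclude it, because broadening also erases cross-peaks.

**2. What should she do next?**

She should mix a few microlitres of D2O into the sample, repeat the proton spectrum and count again. Although OH and COOH signals will fade, she is looking for peaks that emerge, including broad singlets. Recovery has been described in very few cases, so her own before-and-after spectra are the test.

**3. When can she assign the ring?**

She can do so when every coupling has a partner and formula H minus observed C–H minus exchangeable H equals zero. If protons, carbons or correlations are still absent, she should first acquire HSQC and HMBC near 328 K, then try methanol-d4 or acetone-d6 if necessary.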